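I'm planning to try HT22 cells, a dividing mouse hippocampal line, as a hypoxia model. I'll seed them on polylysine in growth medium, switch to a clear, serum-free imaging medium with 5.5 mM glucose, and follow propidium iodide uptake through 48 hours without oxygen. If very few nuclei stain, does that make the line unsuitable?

Not necessarily. A change made for the measurement may also reduce the cells' workload, and a lighter workload makes a limited energy supply easier to survive.

Your imaging medium takes away the serum that drives protein synthesis, while leaving glucose for making ATP. You could end up rejecting a usable line because you tested it while it was idling.

In a human neuroblastoma line, going serum-free can prevent most hypoxic injury, apparently for this reason. For HT22 that is only a suspicion, particularly as results from other labs conflict and some non-neuronal tumour lines die faster with less serum.

To settle it, prepare imaging medium with and without 10% fetal calf serum. Deoxygenate both for about 15 hours, apply them to unstarved cells, and score staining at 24, 48 and 72 hours beside matching oxygenated cultures. If hypoxic death appears only with serum, keep the full 10% in every exposure.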